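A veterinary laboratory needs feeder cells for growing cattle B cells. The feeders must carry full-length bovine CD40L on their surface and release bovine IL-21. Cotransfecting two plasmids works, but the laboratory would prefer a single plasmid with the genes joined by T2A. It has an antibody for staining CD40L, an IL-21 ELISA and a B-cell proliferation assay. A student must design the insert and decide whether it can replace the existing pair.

**1. Which gene should lead, and why?**

CD40L should lead by default. It is a type II membrane protein, with its receptor-binding C-terminus outside the cell. T2A leaves about twenty residues on the upstream product and just a proline on the downstream one, so putting CD40L last looks safer. However, a type II protein placed after a secreted protein can all but disappear from the surface. That risk outweighs the appeal of a native end. The mechanism is unknown, and the evidence comes from 4-1BBL and IL-12 in one cell line, so the bovine pair needs its own check.

**2. How should the student build and check the insert?**

Place full-length CD40L immediately after the Kozak sequence. Preserve its signal anchor, give it no signal peptide and remove its stop codon. Continue in frame with T2A, then IL-21 with its own signal peptide and the final stop codon. Build the opposite order as well.

Transfect each version alongside the two-plasmid mixture, holding total DNA mass equal. About 48 hours later, measure CD40L by flow cytometry on intact cells and IL-21 by ELISA of the medium. Reject an order that loses either protein. The staining is essential, because IL-21 output could look normal from feeders with almost no ligand on them.

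**3. Does good expression prove that the feeders will work?**

No, the student must still culture them with B cells and compare proliferation with that supported by the two-plasmid feeders. Potency can be several times lower despite similar staining, possibly because of the remnant. If activity is weak, the next step is an immunoblot for uncleaved fusion protein. One weak co-culture readout is not enough reason to abandon a well-expressed construct. The student should judge it on its intended job, which is supplying enough B cells over a full expansion.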